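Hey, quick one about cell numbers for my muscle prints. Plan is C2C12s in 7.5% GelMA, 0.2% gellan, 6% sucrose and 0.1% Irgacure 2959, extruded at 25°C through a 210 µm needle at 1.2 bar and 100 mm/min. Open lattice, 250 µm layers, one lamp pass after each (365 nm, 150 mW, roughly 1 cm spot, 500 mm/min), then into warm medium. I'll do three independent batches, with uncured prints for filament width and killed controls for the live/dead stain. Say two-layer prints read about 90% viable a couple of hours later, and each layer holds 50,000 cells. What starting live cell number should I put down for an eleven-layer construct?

I picture a cell in the bottom layer. It goes through the needle once, just as in the two-layer print, but then sees up to eleven lamp passes. Could that kill it? Spreading 150 mW over a 1 cm spot gives roughly 190 mW/cm², and the spot crosses in 1.2 seconds. That is about 0.23 J/cm² per pass, or 2.5 J/cm² in total before any shielding. Cells in GelMA generally tolerate that at 365 nm with 0.1% Irgacure. Even if the bottom three layers fell to 70% viability, my total would drop by only about 6%.

The same cell also waits longer for medium. Assuming roughly 100 to 300 mm of filament per layer, I get about 10 to 35 minutes of printing. That long at 25°C with this much sucrose should be tolerable, and drying should mostly affect exposed edges unless the lattice sits in a strong draught.

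So I'd carry the 90% over: 11 × 50,000 × 0.9 gives 495,000. Put down about 5 × 10⁵ live cells per construct, noted as an estimate from the two-layer viability.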